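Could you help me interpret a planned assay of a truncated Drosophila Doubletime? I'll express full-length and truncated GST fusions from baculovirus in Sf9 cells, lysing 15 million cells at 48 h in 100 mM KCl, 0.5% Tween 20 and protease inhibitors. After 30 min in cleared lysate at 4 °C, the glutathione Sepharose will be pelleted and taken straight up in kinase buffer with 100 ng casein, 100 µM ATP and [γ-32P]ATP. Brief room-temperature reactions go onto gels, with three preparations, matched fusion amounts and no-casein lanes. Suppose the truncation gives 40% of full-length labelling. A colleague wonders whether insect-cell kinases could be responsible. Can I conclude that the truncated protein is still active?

Casein labelling reports any kinase in the tube that accepts casein, and Sf9 cells contain their own CK1 and CK2, both of which phosphorylate it readily. What matters is how much lysate reaches the reaction.

As described, the beads go from lysate into kinase buffer without a wash. A Sepharose pellet is mostly liquid, within and between the beads, so a 20 µL bed brings nearly that volume of lysate. If you lyse in about 1 mL, that is roughly 2% of the extract, or the soluble contents of some 300,000 cells. This could easily label 100 ng of casein in a sensitive radioactive assay. Overexpressed Doubletime might outweigh that background, but nothing in your design shows whether it does.

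The no-casein lanes only identify the labelled band as casein. Three preparations will reproduce the same carryover, and matching fusion amounts could make it worse: if the truncation expresses poorly, you will use more beads and bring more lysate. A dead truncation could thus give 40 units of background against 100 units of background plus full-length activity. Carried-over phosphatases and ATPases could distort the ratio further.

Wash the beads four or five times in at least ten bed volumes, including a wash with about 300–500 mM salt, then equilibrate in kinase buffer. Process GST alone from infected cells alongside, with equal bead volumes. Also include a kinase-dead version of the truncation, such as K38R, because host kinases bound to Doubletime itself could survive washing. Labelling clearly above that control would demonstrate intrinsic activity.

Your colleague is right to wonder. From the assay as planned, you cannot conclude that the truncated protein is active.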